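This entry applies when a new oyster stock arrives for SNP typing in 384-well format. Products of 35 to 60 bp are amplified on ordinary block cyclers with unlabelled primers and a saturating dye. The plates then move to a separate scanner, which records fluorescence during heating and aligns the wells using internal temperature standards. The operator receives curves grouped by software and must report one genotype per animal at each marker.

Validate each assay before accepting the groups. A mismatch beneath a primer, even at its 5' end, can delay amplification of one chromosome. The heterozygote then loses part of its early shoulder and approaches the homozygote of the perfectly matched allele. Temperature standards cannot correct this, because the imbalance arises before scanning.

1. Align available sequences from the stock and keep both primers entirely clear of variants. Primers occupy most of these products, so nearby variants usually fall beneath them. Reserve spare markers.
2. Run about two dozen diverse animals to expose common variants. View both normalised and derivative curves, since weak shoulders are easily overlooked.
3. Count the heterozygote shapes, as this is the key warning. Expect only one, with up to two homozygote curves typically 0.6 to 2 °C apart. Homozygotes at A/T and G/C SNPs may overlap. Flag extra shapes, particularly those near a homozygote.
4. Repeat flagged samples from fresh PCRs to rule out loading errors. Withhold calls that stay unusual.
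5. Sequence about 500 bp centred on the SNP from an unusual heterozygote, a normal heterozygote and a homozygote, and compare both binding sites with the primers. Use outside primers, because the small product carries only the assay primers' own sequence at those sites.
6. Discontinue any assay whose primer site varies, since it may miscall other animals. Type an indispensable marker by sequencing, or shift the primer and validate afresh.
7. Confirm retained assays with replicates and sequences from each group. Include apparent homozygotes, because complete loss of one allele leaves a normal-looking curve. Recheck each new stock, which may carry different variants.

Evidence on 5' mismatches is limited, and the imbalance is inferred, so rely on steps 5 and 7 to judge your own assay. Severity probably varies with primer length, mismatch type and annealing temperature, and 3' mismatches should be worse. A mismatch on both chromosomes should leave their ratio unchanged, while variants between the primers alter melting directly.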